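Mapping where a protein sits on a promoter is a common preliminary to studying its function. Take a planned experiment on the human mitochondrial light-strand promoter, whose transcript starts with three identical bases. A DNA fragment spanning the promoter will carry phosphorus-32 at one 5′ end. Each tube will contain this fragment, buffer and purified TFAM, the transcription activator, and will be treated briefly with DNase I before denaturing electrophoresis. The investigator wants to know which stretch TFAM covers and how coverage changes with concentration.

This experiment calls for standard DNase I footprinting. The repeated bases matter when purified human mitochondrial proteins start RNA from a short primer at this promoter. Given just one nucleotide, a two-base primer slips or is converted to a dead end, whereas the trimer matching +1 to +3 works efficiently. These tubes contain no polymerase, primer or nucleotides. Every band will be a piece of cut DNA, and the choice of an initiating primer never arises.

First, titrate DNase I against the free fragment. Choose a dose that leaves more than half of the DNA intact, so that most cleaved molecules have been cut only once.

Second, set up a series of TFAM concentrations with a constant, small amount of labeled DNA, including a tube without TFAM. Use a binding buffer that supplies the magnesium and calcium the nuclease needs, and let binding reach equilibrium.

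Third, digest every sample for the same short time. Stop with EDTA, remove the protein and precipitate the DNA.

Fourth, dissolve the samples in formamide, heat them, and run them on a sequencing gel beside a ladder made from the same fragment. Bands that fade as TFAM rises mark protected DNA, and the ladder gives their positions. Some bands can grow stronger where binding distorts the helix.

Fifth, correct for loading by dividing the counts in the protected region by those in an unaffected region of the same lane. Fractional protection is one minus the ratio of this corrected signal to the corrected signal without TFAM. At high concentrations TFAM coats DNA nonspecifically, so use the lanes in which the reference region remains unprotected.

Carry out the footprinting in the usual way, and report the protected boundaries together with a plot of protection against TFAM concentration.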